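A salt solution can enter a fluoride-trapping cartridge slightly acidic and come out basic. That is probably why amino acid esters can lose their handedness during heated fluorine-18 labelling, even when a neutral salt is chosen. The general point is that a procedure can supply its own reagent, and turn the expected product into something else.

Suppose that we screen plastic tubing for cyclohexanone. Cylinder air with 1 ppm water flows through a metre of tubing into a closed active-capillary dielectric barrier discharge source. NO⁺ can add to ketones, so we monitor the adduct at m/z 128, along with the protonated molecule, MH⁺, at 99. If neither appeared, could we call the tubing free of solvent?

Our discharge resembles that cartridge, since what we feed in doesn't tell us which reagent comes out. If an unplanned one converts the ketone into other ions, we could pass contaminated tubing as clean.

So we couldn't, yet. Although NO⁺ is present in very dry air, the main reagent can be m/z 29, probably N₂H⁺. It transfers protons so energetically that small open-chain ketones fragment almost completely, giving scans like collision-induced spectra of MH⁺. Whether a ring fares better needs testing.

Scan a cyclohexanone standard from m/z 10 in the dry air. Then bubble about three quarters of the flow through pure water, wait at least eight minutes, and scan again. If dryness is responsible, fragments should give way to 99 and its hydrate. Screen the tubing under the conditions where that standard is clearly seen.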